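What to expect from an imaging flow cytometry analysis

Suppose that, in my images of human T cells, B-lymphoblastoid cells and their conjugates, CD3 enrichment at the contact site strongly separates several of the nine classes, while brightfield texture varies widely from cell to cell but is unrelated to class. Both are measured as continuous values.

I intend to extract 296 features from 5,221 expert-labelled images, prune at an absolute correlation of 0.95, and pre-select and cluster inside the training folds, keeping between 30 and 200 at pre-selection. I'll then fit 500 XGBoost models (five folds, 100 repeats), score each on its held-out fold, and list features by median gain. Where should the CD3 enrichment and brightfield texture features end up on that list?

XGBoost builds trees by choosing the splits that most reduce training loss, and a feature's gain is the average improvement from the splits that use it. A feature that cleanly separates classes is chosen early, when many images and much error remain, so it earns large gains. An irrelevant feature is usually chosen only in small, late branches, where it fits noise for little gain.

Gain does have biases. It is calculated on training data and favours features with many possible split points, so a continuous noise variable can outrank a weak binary one. Here both features are continuous, and texture's wide spread gives it no advantage because trees use only the order of values. With roughly 4,200 training images per fold, chance improvements will be tiny beside a strong class separation. Correlated CD3 measurements may share credit or replace one another, but pruning and clustering limit that, and whichever is retained still carries the signal.

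CD3 enrichment, or the correlated feature kept to represent it, should therefore be at or near the top of the list, consistently across the 500 models. Its exact position depends on how well other features separate the remaining classes. Brightfield texture should often be removed at pre-selection, especially when you keep nearer 30 features, and should sit near the bottom with a small or zero median gain when it survives.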